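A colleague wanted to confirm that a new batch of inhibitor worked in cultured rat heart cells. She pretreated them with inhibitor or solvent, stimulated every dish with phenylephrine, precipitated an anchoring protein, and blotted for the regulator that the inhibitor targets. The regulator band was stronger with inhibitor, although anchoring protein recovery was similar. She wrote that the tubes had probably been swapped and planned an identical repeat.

The labels may be correct. If phenylephrine drives the regulator off its anchor, a working inhibitor could keep it there. CGS9343B acts this way on calmodulin and KSR1: resting association is unaffected, but the prompt separation caused by EGF fails to occur. Hours in lysate need not level out such a contrast. That precedent involves a single drug in overexpressing fibroblasts, so heart cells need their own test.

An identical repeat cannot supply it. She should first follow phenylephrine alone over 0, 1, 5 and 10 minutes, using a buffer that preserves resting binding. Once she knows when the response levels off, she should test solvent and inhibitor with and without agonist in three cell preparations.

She should express regulator per unit of precipitated anchor, relative to resting solvent. A fall from 1 toward 0 with solvent, while inhibitor stays near 1 throughout, supports blocked dissociation. Higher binding before agonist points to a baseline effect. Before approving the batch, she should also check viability, protein abundance and receptor responsiveness.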